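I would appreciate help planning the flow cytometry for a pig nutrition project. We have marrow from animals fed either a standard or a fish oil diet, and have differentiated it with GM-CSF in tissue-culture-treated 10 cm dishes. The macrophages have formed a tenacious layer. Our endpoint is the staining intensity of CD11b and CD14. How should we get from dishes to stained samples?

Your most important decision is to end enzyme exposure by the clock, even with many cells attached. On firmly adherent mouse macrophages, continuing Accutase digestion at 37°C takes away part of the CD11b signal. A similar loss in your cells could differ between diets and pass for a nutritional effect.

Start with spare dishes, because the mouse evidence is slim and does not establish what happens in pigs or to CD14. Following a calcium- and magnesium-free PBS rinse, cover the cells with 4 mL of room-temperature Accutase for ten minutes on the bench. Collect what pipettes free in chilled medium with 10% serum. Lift the remainder by gentle scraping in cold PBS, pool, and centrifuge at 300 × g for ten minutes. Wash and stain, including a dead-cell dye.

Alongside these, scrape dishes from both diets after 15 minutes of EDTA on ice. Divide each marker's Accutase intensity by its EDTA intensity, using matching live gates. If the result is below one by more than your replicates vary, reduce the digestion time or choose EDTA. Check survival and population proportions too, as enzyme-free harvesting kills some cells and may skew the reference.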